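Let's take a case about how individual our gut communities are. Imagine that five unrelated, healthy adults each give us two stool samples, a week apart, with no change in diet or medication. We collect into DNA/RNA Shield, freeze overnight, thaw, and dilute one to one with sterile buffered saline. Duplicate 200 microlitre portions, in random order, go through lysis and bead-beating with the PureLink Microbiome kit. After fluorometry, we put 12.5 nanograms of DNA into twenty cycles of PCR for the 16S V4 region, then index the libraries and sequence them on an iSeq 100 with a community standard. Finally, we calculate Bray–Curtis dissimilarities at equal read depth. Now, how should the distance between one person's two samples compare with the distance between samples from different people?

Let's draw ten points, two per person, and ask what sets their spacing. Unrelated adults usually carry quite different proportions of gut taxa, while each person's abundant residents tend to persist over a week. Now suppose our picture came out wrong even though the community standard looked perfect. We would have to look upstream, at things that happened only to the stool.

One candidate is the thaw and dilution. If bacteria grew there, the same fast growers could make different donors look alike. But Shield has already inactivated the cells and nucleases, and adding saline won't revive the cells. Brief handling at half strength leaves little opportunity for the large compositional shift we would need.

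Another candidate is extraction, since tough cells embedded in stool may break less readily than those in a standard. We could underrepresent some Gram-positive organisms, and our duplicates would agree on that error. However, bead-beating limits the loss, and every sample gets the same treatment. To erase individuality, we would have to lose most of the abundant taxa that distinguish our donors, which is far beyond ordinary kit bias.

So we should expect one person's two samples to be clearly closer than samples from different people. As rough estimates at the sequence-variant level, we might see Bray–Curtis values of 0.15 to 0.4 within a person and 0.6 to 0.85 between people, with extraction duplicates closer still. One donor may shift more than the others, but our drawing should show five recognisable pairs.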